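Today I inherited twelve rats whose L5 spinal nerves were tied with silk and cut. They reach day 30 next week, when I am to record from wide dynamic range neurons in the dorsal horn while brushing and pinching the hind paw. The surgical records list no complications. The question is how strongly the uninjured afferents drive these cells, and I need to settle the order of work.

The natural first move is to check that the silk has held and then call every paw response spared. That would prove little, since L5 axons can sprout just proximal to the knot and travel around it into the sciatic nerve. This route can conduct at two weeks and supply the paw at three to four, so my rats are old enough to have it.

I will look underneath the ligature with the dissecting microscope, watching for a nearly transparent strand. Whatever I see, the essential step is to interrupt the route. After measuring brush and pinch responses, I will free the stump, sever it and any regrowth at the old lesion, and repeat the stimuli. I need both sets because the fresh cut can also stop most spontaneous L5 activity, possibly changing how excitable my cells are.

Verification comes last because it destroys the root. I will stimulate the sciatic nerve while recording from centrally cut L5 dorsal root filaments, 30–50 µm thick, covering most of the root. Only if none responds will I label the second set as spared input.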